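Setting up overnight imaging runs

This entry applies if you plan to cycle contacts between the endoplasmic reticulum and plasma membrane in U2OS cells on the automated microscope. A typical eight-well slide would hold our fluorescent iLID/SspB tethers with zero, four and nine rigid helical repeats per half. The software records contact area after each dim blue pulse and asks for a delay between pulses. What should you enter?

Most people would enter one delay, since every well has the same switch. In U2OS cells, however, longer spacers give quicker, larger contacts that break up more slowly and leave more area when acquisition ends.

1. Measure each cell's membrane fluorescence first, so that you can match expression later.
2. Pulse the shortest and longest tethers identically. Image without activating iLID for at least five of the slower half-times, so that the plateau shows.
3. Fit area fraction to A(t) = P + (A_peak − P)exp(−kt). Leave the plateau P free, because recovery can be incomplete.
4. Compute the half-time, ln2/k, and (P − A₀)/(A_peak − A₀), with A₀ as baseline. This ratio allows for unequal peaks.
5. Compare all cells, then similarly bright cells, to expose expression effects. Share a delay if neither comparison differs, and control expression if matching removes the difference. Otherwise calibrate each construct's delay to restore baseline.
6. Load zero repeats for cycling, because they reset best. Load nine when Kv2.1 or store-depletion-activated STIM1 must get in.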